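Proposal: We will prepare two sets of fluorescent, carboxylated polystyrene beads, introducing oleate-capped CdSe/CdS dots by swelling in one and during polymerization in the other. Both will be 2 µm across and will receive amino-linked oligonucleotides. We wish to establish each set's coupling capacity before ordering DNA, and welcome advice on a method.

Review: The customary choice, titration, would pool every acid in a composite material. Pooled signals overstate the part one cares about. Likewise, total staining for a DNA-binding protein should overstate DNA trimming in yeast, since unexplained clumps also light up.

Your extra signal would come from bead carboxyls that protons reach but amines cannot, and probably from oleate too. The dots also accumulate at the surface, probably blocking carboxyls, so titration can increase while only one-third to two-thirds of capacity remains. You would plan around missing sites.

Please assay each loaded set directly, without borrowing a dot-free value. Activate 5 mg with EDC/sulfo-NHS, couple excess pyridyl disulfide amine overnight, and wash. Release the reporter with 4 mM TCEP for 45 minutes, read the supernatant at 343 nm, and treat the result as the most DNA that could attach.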